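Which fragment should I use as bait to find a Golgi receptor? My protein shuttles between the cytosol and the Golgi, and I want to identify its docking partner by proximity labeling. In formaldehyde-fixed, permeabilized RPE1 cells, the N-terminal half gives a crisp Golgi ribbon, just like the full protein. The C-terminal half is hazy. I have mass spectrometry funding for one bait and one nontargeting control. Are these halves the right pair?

You cannot tell yet, because both choices depend on targeting that you have seen only after processing. Detergent can remove the cytosolic pool, so a fragment that has lost most of its recruitment may still give a crisp ribbon. That bait would mostly label cytosolic neighbors. The hazy half does not validate the staining, since fixed images can misrank constructs. It might even carry real targeting that fixation erased, in which case your control would subtract the receptor.

Before spending the money, do the following.

1. Express fluorescent versions of both halves and the full protein at similar, near-endogenous levels. Include free fluorescent protein as a baseline.
2. Collect unsaturated live confocal images at 37°C with a separate Golgi marker, and build masks from that channel alone.
3. Subtract background, then divide summed Golgi fluorescence by summed cell fluorescence. Score 20–30 cells per construct over separate transfections.

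Choose a bait whose share approaches the full protein's and a control near baseline. Not every protein shows these distortions, and reports differ, so compare your live and fixed images too.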